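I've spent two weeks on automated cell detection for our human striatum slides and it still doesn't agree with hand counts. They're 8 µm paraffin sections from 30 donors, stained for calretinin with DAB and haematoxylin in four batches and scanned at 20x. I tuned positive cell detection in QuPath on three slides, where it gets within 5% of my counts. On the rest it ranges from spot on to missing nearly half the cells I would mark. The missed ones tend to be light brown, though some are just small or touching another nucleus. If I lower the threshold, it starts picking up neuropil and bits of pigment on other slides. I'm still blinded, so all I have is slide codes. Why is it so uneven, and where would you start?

Most likely, staining intensity varies between slides, so a threshold tuned on three loses pale cells on some and picks up background on others. I'd start by plotting the fraction of cells missed against staining batch, which needs no unblinding. Steps between batches implicate the staining runs, while scatter within them suggests donor differences such as fixation time or postmortem delay. A colleague can supply those by slide code and check that the groups are balanced across batches.

Then work through these in order.

1. Inspect about 50 missed cells. Those outlined but called negative are a classification problem, while absent or merged outlines are a detection problem.
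2. Estimate stain vectors and background for each batch from representative areas, so that DAB and haematoxylin separate consistently.
3. Detect on optical density sum, since DAB can mask the haematoxylin. Use a permissive threshold and about 0.5 µm pixels. Lower the minimum area for small cells, and reduce sigma from 1.5 towards 1 µm for touching ones. If they still merge, try the StarDist or InstanSeg extension.
4. Replace the positivity threshold with an object classifier, trained on pale and dark slides from all four batches, with classes for positive cells, negative cells and pigment or neuropil. Include shape, colour and surrounding intensity, so that it can recognise a pale cell against its own background.
5. Validate on hand-marked fields from two or three unseen slides per batch. Score misses and false positives separately, because they can cancel to give a convincing total. Around 90% recall and precision in every batch is a sensible target. Lock the settings before unblinding, and include batch in the analysis.

Recount a few fields yourself too, as your own repeatability sets the agreement you can expect. If a few more days don't get you there, count systematically sampled fields by hand. Calretinin cells are sparse enough in striatum for that to be realistic with 30 donors.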